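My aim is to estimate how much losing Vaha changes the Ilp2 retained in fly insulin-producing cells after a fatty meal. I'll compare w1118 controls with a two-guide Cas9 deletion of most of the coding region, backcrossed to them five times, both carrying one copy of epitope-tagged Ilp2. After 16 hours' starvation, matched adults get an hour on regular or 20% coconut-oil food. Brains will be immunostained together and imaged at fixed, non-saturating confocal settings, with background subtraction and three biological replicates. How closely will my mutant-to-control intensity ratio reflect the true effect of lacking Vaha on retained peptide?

Following the peptide from synthesis onward, tagged Ilp2 is made as a precursor, packed into granules, and then stored, sent down axons, degraded or secreted. Staining the cell bodies measures what remains there, generally including precursor. Altered synthesis could contribute to a difference, but that would still be a real change in content. It matters only if you interpret the ratio as a secretion rate.

At fixation and staining, some peptide will be lost or inaccessible in dense granules. Both genotypes carry the same tag at the same dose and are processed together, so proportional losses cancel. Distortion would require substantially different detection efficiencies, and there is little reason to expect more than mild compression at high content. Your non-saturating settings and background subtraction protect the final step.

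Five backcrosses leave roughly 3% of unlinked donor background, plus the region around the deletion. A leftover variant would need a sizeable effect on Ilp2 to mislead you, which is unlikely.

Your ratio should therefore track the true effect on retained cell-body Ilp2 reasonably closely, in both direction and approximate size. As a rough guide, allow 10–20% measurement uncertainty, and compare the ratios on fatty and regular food to see how much of the effect is specific to fat.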